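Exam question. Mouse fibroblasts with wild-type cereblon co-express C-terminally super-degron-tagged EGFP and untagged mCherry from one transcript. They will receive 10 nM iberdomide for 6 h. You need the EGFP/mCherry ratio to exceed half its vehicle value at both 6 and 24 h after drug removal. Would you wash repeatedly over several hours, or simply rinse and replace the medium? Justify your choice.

Model answer. Variation in transcription between wells is of little concern, because both colours come from one message and are read as a ratio.

Any design that depends on reversing a potent treatment raises the question of whether its action ends on removal. After a large excess it may not, probably owing to drug held in the cells. For this reporter, 0.1–1 μM iberdomide produces a recovery at 3 h that is partly lost by 6 h, even with an additional wash.

That behaviour depends on the high dose, however. These cells receive 10 nM and have wild-type mouse cereblon, conditions under which depletion is fast and ordinary washout works. The signal reaches about 70% of baseline in 3 h and remains around there at 24 h, comfortably above the requirement. Repeated washing has nothing to correct, so I would rinse, add drug-free medium and measure as planned.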